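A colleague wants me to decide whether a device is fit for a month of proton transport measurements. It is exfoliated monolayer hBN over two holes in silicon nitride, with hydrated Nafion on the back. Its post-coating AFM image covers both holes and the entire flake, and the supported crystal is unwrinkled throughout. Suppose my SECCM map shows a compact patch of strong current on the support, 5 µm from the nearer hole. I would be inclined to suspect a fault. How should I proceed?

Intact nitride blocks protons, so current at that position needs explaining. A sound hBN device can show supported hotspots when a wrinkle connects the spot to a Nafion-backed hole, even a neighbouring one. Here the image was taken after coating, includes both holes, and shows no wrinkle on the support. My ordinary reading stands, and I should investigate leakage or damage.

First, I'll open the current traces for the patch and make sure I am looking at settled current. With a 500 ms dwell, I'll average the last 100 ms so that landing transients stay out of the map.

Second, I'll take the blank from quiet supported crystal, away from the rims and the suspect patch. That gives me the baseline and noise against which to judge it.

Third, I'll check that bare Nafion gives a far larger current than the covered holes. If the patch approaches the bare Nafion value, I'll suspect that the droplet has a fairly direct path to the polymer.

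Fourth, I'll rescan the area with a fresh pipette, using the hole positions to line up the two maps. A fault in the device should stay at the same place on the chip.

Fifth, I'll inspect that place under the optical microscope and with a closer AFM scan. I'll look for a tear in the flake, a crack or pit in the nitride, and Nafion that has strayed onto the top face. I'll save the coordinates and images for whoever makes the next device.

If the patch vanishes once I use settled current and a fresh pipette, and the inspection and controls are clean, I'll release the device. If steady current returns at the same position, or I find damage there, I'll withdraw it as a suspected leaking device and ask for a replacement.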